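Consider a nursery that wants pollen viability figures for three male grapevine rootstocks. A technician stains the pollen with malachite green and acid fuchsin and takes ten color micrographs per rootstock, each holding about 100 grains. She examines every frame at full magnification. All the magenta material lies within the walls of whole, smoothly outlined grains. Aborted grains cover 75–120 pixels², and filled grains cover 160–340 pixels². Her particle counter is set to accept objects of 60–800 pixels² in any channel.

In micrographs of this stain, the red channel records every grain and the green channel records cytoplasm. The ratio of the two counts estimates viability as long as each green object is one whole grain.

That condition fails in genotypes whose viable grains bear small stained protrusions, probably cytoplasm forced out during staining. These appear only in green, and a size limit low enough for aborted grains can count them as additional viable pollen. Such material needs a higher minimum in green, just beneath the smallest viable grain, while the red minimum stays low.

The technician, however, has examined every frame from all three rootstocks, and the magenta stain is confined to whole grains. A higher green minimum would have nothing to remove. Her existing size window covers both classes of grain, and she can use it for both channels in the ordinary way.

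1. Separate each micrograph into its color channels.
2. Threshold red and green individually, since their contrast differs.
3. Apply dilation, hole filling, and erosion to obtain solid shapes, followed by a watershed to divide grains that touch.
4. Count objects of 60–800 pixels² in both channels, allowing circularity from 0.40 to 1.00.
5. Add the counts from each rootstock's ten frames, giving about 1,000 grains.
6. Divide the green sum by the red sum and multiply by 100.
7. Display the outlines on the originals to confirm that each green object is also counted in red, and score a few frames of each rootstock by eye as a routine check.

Although the two classes differ in area here, staining should still decide which grains are viable, because size is an unreliable guide across cultivars. The nursery can report the three percentages as calculated. They describe the share of grains containing cytoplasm, and any claim about pollen tube growth would require a germination test.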